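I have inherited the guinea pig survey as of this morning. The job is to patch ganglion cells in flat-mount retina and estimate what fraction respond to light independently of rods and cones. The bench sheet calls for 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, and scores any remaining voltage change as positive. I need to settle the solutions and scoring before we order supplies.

I will put 1 μM ACET in the final solution before scoring anything. In mouse, this much DNQX can leave OFF signaling alive, probably through GluK1 kainate receptors, which ACET blocks. A cell that hyperpolarizes under light and bursts afterward would be a false positive on our sheet.

My order will be control, L-AP4, added D-AP5 and DNQX, then added ACET, even for ON cells. Each stage gets 15-second steps at about 11 to 13.5 log photons/cm²/s. I will compare the lower voltage envelope over the closing five seconds with baseline and look at offset on its own.

A positive must show a slow, lingering depolarization that grows with brightness and survives ACET. A dip that ignores brightness and largely yields to ACET counts as leakage.

I cannot assume guinea pig behaves this way, especially as mouse results differ among labs. Array recordings could miss the effect, so I will check voltage directly, keeping some retinas in three drugs for the same duration to rule out slow wash-in.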